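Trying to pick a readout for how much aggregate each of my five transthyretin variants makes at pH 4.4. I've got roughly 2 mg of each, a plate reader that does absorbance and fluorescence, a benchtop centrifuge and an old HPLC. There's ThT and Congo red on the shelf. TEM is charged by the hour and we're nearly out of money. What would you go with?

I'd spin down the aggregate and measure what stays soluble, since ThT and Congo red responses can differ between variants.

Incubate triplicate 200 µL samples at 0.2 mg/mL in acetate at pH 4.4 with 100 mM KCl, unshaken at 37 °C for 72 hours. That uses just 0.12 mg per variant. Spin at top speed for 20 to 30 minutes and compare supernatant A280 with the starting value in a UV-transparent plate. If the signal is too weak, use a Bradford assay or the HPLC.

Read turbidity at 400 nm before spinning as a free cross-check, and add a 24-hour set, since fast variants may look alike by 72 hours. Skip TEM unless you need to show fibrils.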